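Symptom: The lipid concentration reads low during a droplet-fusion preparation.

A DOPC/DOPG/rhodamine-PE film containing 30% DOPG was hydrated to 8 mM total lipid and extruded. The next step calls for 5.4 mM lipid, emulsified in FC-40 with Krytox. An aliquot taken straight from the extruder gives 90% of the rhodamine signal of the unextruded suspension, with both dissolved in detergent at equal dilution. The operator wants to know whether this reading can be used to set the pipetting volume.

Diagnosis: The reading is usable and is consistent with ordinary loss or dilution in the extruder.

Rhodamine becomes a misleading measure after vesicles have been fused in oil droplets and released. Those steps retain the dye and DOPC only about a third as well as DOPG, so the lipid proportions change. This aliquot came directly from the extruder and has never touched oil. Hydration and extrusion do not detectably alter the ratio of these lipids, so the dye still represents the whole mixture.

Action:

1. Confirm that both readings are blank-subtracted and within the linear range of the instrument.
2. Multiply the original concentration by the signal ratio: 8 mM × 0.90 = 7.2 mM.
3. Record the stock as 30% DOPG, with no retention factor.
4. Use 75 µL of stock per 100 µL of final aqueous phase to reach 5.4 mM. Make up the remainder with buffer and the Mg²⁺ addition.

To reduce the shortfall next time, check the extruder for leaks and expel leftover rinse buffer before loading.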